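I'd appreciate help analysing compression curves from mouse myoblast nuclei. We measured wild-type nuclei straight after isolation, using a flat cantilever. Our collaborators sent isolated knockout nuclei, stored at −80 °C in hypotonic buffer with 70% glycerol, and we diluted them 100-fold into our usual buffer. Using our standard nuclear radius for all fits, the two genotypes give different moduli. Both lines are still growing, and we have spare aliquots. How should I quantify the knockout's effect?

Compare the genotypes again with identical storage histories, and fit every nucleus with its own dimensions. At present, genotype and storage change together. Nuclei kept as your knockouts were can remain about a quarter narrower and a third lower in ordinary buffer, so your standard radius may be badly wrong for them. Refitting alone cannot separate the two influences.

1. Isolate both lines and divide each preparation. Measure one portion fresh, and put the other through your collaborators' exact storage procedure. This is the step that makes the genotype comparison interpretable.
2. Plan the cantilever approach for thawed nuclei around 0.74 times the fresh width and 0.67 times the fresh height. Support for these values is slim and comes from human cells, so replace them with yours.
3. Size at least 20 nuclei per portion, in the final buffer and on your usual surface. Repeat at your working delay after thawing, because it is unclear whether they slowly recover.
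4. Average the two optical axes to get width. For height h, subtract the contact position on the neighbouring substrate from that on the nucleus. Adhesion flattens nuclei, so width cannot stand in for height.
5. Set R to half the width and calculate the adhesive contact radius as √(R(2R − h)). Enter it in a two-plate contact model that includes adhesion.
6. Compare fresh with fresh and thawed with thawed, at equal indentation and frequency, and plot modulus against R. Apparent modulus tends to vary roughly as R^−2.2 across cell lines, so this much shrinkage could double it. That is an extrapolation, which your fresh portions will test. Do not use it to rescale the existing results.

Your thawed nuclei may still look softer and more viscous at shallow indentation, just as fresh ones do. That behaviour can survive substantial shrinkage, so normal-looking curves give no assurance about size.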